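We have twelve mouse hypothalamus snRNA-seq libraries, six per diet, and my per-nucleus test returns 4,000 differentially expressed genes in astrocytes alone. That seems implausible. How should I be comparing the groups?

Use pseudobulk: sum the raw counts across astrocytes within each mouse, then compare six mice with six. Nuclei from one animal are not independent replicates, so a per-nucleus test treats ordinary differences between mice as overwhelming evidence of a diet effect. I'm assuming one mouse per library; if you pooled animals, the pool is your replicate.

Aggregate unnormalised counts after removing doublets, and avoid integrated or imputed values. In edgeR, run filterByExpr, TMM normalisation and the quasi-likelihood test with robust estimation, taking an FDR of 0.05. DESeq2 is equally reasonable. Include sex and preparation batch in the design if they vary, although no model can separate diet from batch if each diet was processed on its own day. Repeat for each cell type, aiming for at least 20 to 30 nuclei per mouse. If you have repeated samples from the same animals, use a mixed model such as dream.

Before testing, run a PCA on the twelve astrocyte profiles, coloured by diet, batch and nucleus count. Dissection deserves particular attention in hypothalamus, because varying amounts of median eminence or neighbouring thalamus change which cells you capture. Check that Rax-positive tanycytes haven't slipped into the astrocyte cluster. Ambient RNA can also survive pseudobulking as a convincing hit, so if Agrp, Pomc or Oxt appear, correct each library with CellBender or SoupX and rerun.

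Expect a much shorter list, possibly tens of genes or none. Plot the top hits per mouse to make sure one animal isn't driving them. If little passes, test gene sets with camera, or fgsea on the full ranked list, which can reveal modest coordinated changes. Test shifts in cell proportions separately with propeller.

To convince colleagues, shuffle diet labels between mice, keeping three from each diet in each group, and rerun your original test. If it still finds hundreds or thousands of genes, you have demonstrated the problem with your own data.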